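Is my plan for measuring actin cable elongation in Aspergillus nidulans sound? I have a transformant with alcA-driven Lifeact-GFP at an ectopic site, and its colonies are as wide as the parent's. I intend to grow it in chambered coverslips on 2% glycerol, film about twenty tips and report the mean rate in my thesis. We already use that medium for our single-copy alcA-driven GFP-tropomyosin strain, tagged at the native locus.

You could end up reporting a rate about sixfold too low, from abnormally long cables. Glycerol can allow enough Lifeact expression to stabilize cables, even when colonies are of normal size, and tips only sometimes swell. How the excess stabilizes them isn't established. Glycerol suits your tropomyosin strain because it matches native-promoter expression there, but that does not validate it for Lifeact.

I would change the plan as follows.

1. Grow the hyphae overnight at 28°C in minimal medium with 2% threonine plus 0.01% glucose. Although threonine is an inducer, the mixture gives lower expression than glycerol. It keeps tips normal and largely restores dynamics in strain SNT95. Your copy number and integration site may shift the best glucose level, but start here.
2. Measure the glucose carefully. Without it, tips swell and hyphae branch more. At 0.1% or above, you will have barely any signal.
3. Take a frame every 100–200 ms for 30–60 s and measure only cables in focus. You can lose more than nine-tenths of the tip fluorescence and still see cables, so don't let the dimness send you back to glycerol.
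4. Film your separate tropomyosin strain as the benchmark, keeping it on 2% glycerol because it shows no clear cables in the mixture. Lifeact cables may remain somewhat longer. Avoid combining the markers in one cell, where both would report the same stabilized cables.
5. Since you want an absolute rate, compare glycerol with 2% threonine at a few glucose levels around 0.01%.

If the dimmer cables are faster and shorter, take your thesis value from the dimmest condition you can track. If they stay slow, or disappear before speeding up, move to a verified single-copy transformant or to GFP-tropomyosin.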